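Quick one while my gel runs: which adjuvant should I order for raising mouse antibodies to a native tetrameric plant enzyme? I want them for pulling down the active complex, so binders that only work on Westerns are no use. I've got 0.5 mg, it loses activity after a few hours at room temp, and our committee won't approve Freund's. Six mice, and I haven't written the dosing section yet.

Order AddaVax. This squalene emulsion mixes gently with cold protein, avoiding the vigorous emulsification or alum adsorption that can distort native epitopes.

For the dosing section:

1. Give 10 µg per mouse, mixed 1:1 with AddaVax in 100 µl total, subcutaneously over two sites on days 0, 21 and 42. That uses 180 µg, leaving plenty for losses and screening.
2. Thaw a fresh aliquot each time, mix just before injection and keep it on ice. Check once that activity survives thawing and an hour in adjuvant.
3. Bleed before priming and on days 31 and 52.
4. Include the option of adding 10 µg of MPLA per dose if titers are weak, which saves an amendment.
5. For monoclonals, give the best mouse 20 µg without adjuvant three to four days before fusion.

Screen by capturing antibodies on protein G beads, adding enzyme in the cold and assaying the washed beads for activity. Check the supernatant for depletion too, to catch inhibitory binders. Directly coated ELISA plates can unfold the enzyme and favor the Western-only antibodies you want to avoid.

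Some enzyme will unfold at body temperature with any adjuvant. If sera recognize only denatured protein, lightly crosslink the tetramer for subsequent immunizations.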